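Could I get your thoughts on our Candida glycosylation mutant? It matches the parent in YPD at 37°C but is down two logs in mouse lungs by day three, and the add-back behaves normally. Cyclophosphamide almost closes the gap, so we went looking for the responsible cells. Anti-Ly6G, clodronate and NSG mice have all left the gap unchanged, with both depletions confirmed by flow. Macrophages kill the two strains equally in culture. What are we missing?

I'd check temperature first, since your results argue against neutrophils, macrophages or lymphocytes acting alone. Glycosylation mutants can grow at 37°C yet fail at 38°C, which healthy mice approach nightly, and cyclophosphamide can cool mice by about a degree.

Your mutant's limit may be higher, so compare all three strains in broth and on agar at probe-verified 36, 37, 38 and 39°C. If only the mutant falters, measure core temperatures day and night in treated and vehicle mice, then warm treated mice to match. Losing the rescue supports a thermal cause.

Otherwise, I'd consider these, in order:

1. Cyclophosphamide injures lung epithelium and alters surfactant, and the altered wall may be vulnerable to surfactant proteins A and D, antimicrobial peptides or lysozyme. Incubate both strains in concentrated, cell-free lavage from untreated and cyclophosphamide-treated mice, with buffer controls, and plate at zero, two and six hours. Check microscopically, because agglutination mimics killing.
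2. The mutant may grow poorly on airway nutrients until injury lets plasma leak in. YPD would hide this, so compare overnight growth in lavage and low-iron medium near pH 7, with and without serum.
3. Phagocytes may be redundant, with only cyclophosphamide removing enough of them. NSG mice retain neutrophils and monocytes, and airway clodronate largely spares recruited monocytes.

Selective killing in lavage that weakens after cyclophosphamide supports a soluble defense, which you can pursue by immunodepletion or purified proteins. Poor growth rescued by nutrients supports the second explanation. Measure lavage albumin to check for leakage. If neither appears, try epithelial cocultures, then combined neutrophil and monocyte depletion.

Before using more mice, check the absolute counts: the gap could also close because the parent has reached a burden ceiling.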